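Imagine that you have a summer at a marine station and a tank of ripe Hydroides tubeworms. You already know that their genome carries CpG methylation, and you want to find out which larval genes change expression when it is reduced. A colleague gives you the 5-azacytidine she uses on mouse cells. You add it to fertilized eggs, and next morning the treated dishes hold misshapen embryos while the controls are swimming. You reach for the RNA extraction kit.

A gene list from those dishes could mistake poisoning for demethylation. Cytidine analogs behave unpredictably across invertebrates, and this one can ruin development without measurably lowering methylation. So first compare several drugs against solvent controls, including zebularine at 10–100 µM and GSK-3484862 near 5 µM, which works in anemones but still needs testing in annelids. Sequence to measure methylation in at least three crosses. Keep the lowest dose that consistently lowers it and spares gastrulation and the body plan, then replicate enough to detect that drop, even if it is just a few percent.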